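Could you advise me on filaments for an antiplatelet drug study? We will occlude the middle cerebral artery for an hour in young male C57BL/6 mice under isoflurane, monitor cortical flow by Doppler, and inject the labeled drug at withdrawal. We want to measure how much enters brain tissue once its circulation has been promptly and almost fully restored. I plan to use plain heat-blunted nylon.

Plain nylon suits this experiment. It allows flow to return to about 85% of baseline, which is a drawback when a drug must show that it improves reflow. That is when a collagen coating helps, by keeping control flow low. You are measuring uptake into well-reperfused tissue, so strong recovery is exactly what you need, and coating would impair it. Confirm that occlusion takes flow under 20% of baseline, withdraw at an hour, and verify that flow returns in each mouse. Go ahead with your usual filaments.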